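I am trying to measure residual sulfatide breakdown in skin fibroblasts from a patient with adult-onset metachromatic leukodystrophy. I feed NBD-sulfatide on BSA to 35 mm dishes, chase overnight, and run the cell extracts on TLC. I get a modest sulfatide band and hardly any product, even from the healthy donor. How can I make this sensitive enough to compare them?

Best answer: Deliver the lipid as you would DNA, and look for products in the medium. Sulfatide is anionic and probably complexes with cationic transfection reagents. FuGENE HD can give three to four times the uptake of BSA. The fluorescent products then mostly leave the cells, so your extracts miss them.

For each subconfluent dish, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to phenol red-free medium. Incubate for 6 hours at 37 °C, wash, and chase for 18 hours in fresh medium.

Pass that medium over a conditioned C18 column, wash with 4 mM HCl, elute with chloroform/methanol (1:1), and dry. Redissolve and run TLC in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Look for galactosylceramide, since fatty acid alone does not prove arylsulfatase A activity.

Fibroblasts load this way, but their gain is unmeasured. Pilot it beside BSA, comparing viability and cell-associated sulfatide per milligram of protein, and confirm perinuclear vesicle labeling by microscopy.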